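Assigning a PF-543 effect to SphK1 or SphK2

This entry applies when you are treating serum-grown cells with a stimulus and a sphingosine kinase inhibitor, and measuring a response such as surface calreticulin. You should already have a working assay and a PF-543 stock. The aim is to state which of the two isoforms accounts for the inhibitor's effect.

1. Plate in complete medium for 24 hours, rinse, and **treat in 5% delipidated FBS**. Ordinary serum supplies the kinases' product, sphingosine-1-phosphate (S1P), and may hide SphK1 inhibition. Needing micromolar drug there does not implicate SphK2.
2. Run 5% ordinary FBS in parallel, ideally lot-matched, to reveal the serum's influence.
3. Set a submaximal stimulus for each medium, because delipidation may sensitize cells.
4. Titrate PF-543 with and without stimulus. Focus on 100 nM, which selects for SphK1, since 5 µM is nonselective.
5. Divide the combination signal by the stimulus-only signal from the same medium, as baselines can differ.
6. Take nanomolar enhancement in delipidated serum as support that inhibiting SphK1 suffices there. Favor SphK2 or other targets only if micromolar doses remain necessary despite confirmed SphK1 inhibition.
7. Return albumin-bound S1P at your ordinary medium's measured concentration and see whether the effect fades. This matters because the masking explanation is unproven and delipidation removes other lipids too.
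8. Confirm genetically in delipidated serum, because knockouts can also be masked.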